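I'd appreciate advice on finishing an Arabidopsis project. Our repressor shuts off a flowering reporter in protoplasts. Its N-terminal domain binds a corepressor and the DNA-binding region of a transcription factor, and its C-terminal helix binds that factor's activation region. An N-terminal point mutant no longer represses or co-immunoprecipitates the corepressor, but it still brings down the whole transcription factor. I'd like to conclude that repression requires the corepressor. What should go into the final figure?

Your mutation sits in a domain that also makes one of two contacts with the transcription factor. The C-terminal helix could bring down the whole factor unaided, so your blot might look the same whether or not the N-terminal contact survived.

Build the figure around six co-immunoprecipitations. Pair the normal and mutant repressor with the whole factor, the factor without its activation region, and the factor without its DNA-binding region. Keep the repressor constructs used in the reporter assay, since an isolated domain may tolerate the mutation differently. Include inputs and a tag-only control, and check that the shortened factors reach the nucleus and bind normal repressor.

Look first at the factor without its activation region. If only the normal repressor recovers it, your mutation removes a factor contact along with the corepressor, and either loss or both could explain the reporter result. You would then need a mutation or truncation that separates those activities. If the mutant retains each contact, your corepressor interpretation is supported, though these blots cannot show that binding is direct.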